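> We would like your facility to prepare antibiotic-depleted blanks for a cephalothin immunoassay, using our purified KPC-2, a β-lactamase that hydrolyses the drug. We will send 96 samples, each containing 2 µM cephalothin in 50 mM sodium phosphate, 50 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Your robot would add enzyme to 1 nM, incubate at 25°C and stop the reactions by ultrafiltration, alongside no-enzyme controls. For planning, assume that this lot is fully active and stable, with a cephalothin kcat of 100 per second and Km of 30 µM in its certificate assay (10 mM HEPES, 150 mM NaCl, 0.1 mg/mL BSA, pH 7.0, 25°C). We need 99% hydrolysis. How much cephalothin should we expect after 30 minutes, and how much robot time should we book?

Taking your certificate values first, 1 nM enzyme gives a maximum rate of 0.1 µM per second. The integrated Michaelis-Menten equation then predicts 99% hydrolysis in about 23 minutes, with roughly 5 nM cephalothin left at 30 minutes. That margin disappears if the reaction runs just over a fifth slower, so we need to ask whether those constants apply to your samples.

Temperature, pH and BSA match, and you have specified stable, fully active enzyme. The lower NaCl looks like a difference, but the phosphate brings the ionic strength back to about the same value. Product inhibition is unlikely to matter much with at most 2 µM product.

What remains is the phosphate itself. KPC-2 is a class A β-lactamase, and I know from the structure of this family that the pocket holding the drug's carboxylate can also bind anions such as phosphate and sulfate. At 50 mM, phosphate could therefore compete even if it binds very weakly. The enzyme certainly works in phosphate buffer, but competition raises the apparent Km, and because your substrate is far below Km, that would slow the whole reaction almost proportionally. The no-enzyme controls would not tell you how much drug to expect in the blanks.

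I don't have an inhibition constant for these conditions, so the following figures are illustrations. A doubled Km would leave about 100 nM at 30 minutes and require 46 minutes to reach your target. A fourfold increase would leave about 450 nM and require a little over 90 minutes.

I think there is a substantial risk that 30 minutes will leave more than your 20 nM limit, plausibly around a hundred to several hundred nanomolar, so please treat 5 nM as the best case. Provisionally book two hours of incubation, plus dispensing and filtration time. Before committing the 96 samples, let us run one time course in your exact buffer, measuring intact cephalothin by LC-MS, and shorten or extend the booking to suit the measured rate.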